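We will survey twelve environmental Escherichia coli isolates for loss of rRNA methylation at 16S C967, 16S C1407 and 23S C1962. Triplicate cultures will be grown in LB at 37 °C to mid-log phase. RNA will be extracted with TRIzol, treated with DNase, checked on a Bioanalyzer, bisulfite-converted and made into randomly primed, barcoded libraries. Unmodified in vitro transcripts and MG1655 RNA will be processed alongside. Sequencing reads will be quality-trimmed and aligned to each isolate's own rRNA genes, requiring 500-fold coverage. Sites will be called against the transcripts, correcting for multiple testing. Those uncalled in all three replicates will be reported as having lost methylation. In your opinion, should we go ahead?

Bisulfite sequencing is informative only if the modifications at these positions resist deamination. In E. coli, all three are 5-methylcytidines, made by RsmB at 16S C967, RsmF at 16S C1407 and RlmI at 23S C1962. Methylated sites should therefore continue to read as cytosine, while unmethylated sites read as thymine, so the chemistry suits the targets.

Ribosomal RNA is highly structured, and incomplete conversion could make an unmethylated site appear methylated, hiding a real loss. The unmodified transcripts provide a position-specific measure of that background, and TRIzol removes the ribosomal proteins that could otherwise shield the native RNA. Residual genomic DNA could also distort the signal, but DNase treatment and the great abundance of rRNA make this unlikely to matter.

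The opposite risk is that a methylated site goes uncalled, since absence of a call is the criterion for loss. These positions are normally heavily methylated in growing cells, however, and at 500-fold coverage that signal should stand far above background even after correction for multiple testing. MG1655 would expose harsh conversion or a site that the assay cannot detect. Bisulfite fragments RNA, but random priming accommodates short templates, and the coverage requirement keeps missing data from being read as loss.

Sequence variation could mimic loss if an isolate carried thymine at a target position, but alignment to its own rRNA genes makes such substitutions visible. Reads from the several operons will largely be pooled, and partial reductions may still be called methylated, which makes the criterion conservative. Matched mid-log cultures limit differences due to growth phase or immature rRNA.

The survey should go ahead as planned, because the existing controls address the plausible failures. A site that is called in MG1655 but uncalled in all three adequately covered replicates has very probably lost all or nearly all methylation under these growth conditions.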